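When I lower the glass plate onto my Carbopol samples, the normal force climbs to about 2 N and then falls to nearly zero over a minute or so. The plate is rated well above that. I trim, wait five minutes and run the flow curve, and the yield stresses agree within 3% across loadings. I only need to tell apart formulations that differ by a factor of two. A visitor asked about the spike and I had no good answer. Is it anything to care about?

No, that spike is normal for Carbopol. Lowering the plate squeezes the gel outward through a narrowing gap, and a yield stress material needs appreciable pressure to flow that way. Once the plate stops, the force relaxes.

Yours is well within the plate's rating and has gone long before you measure. With loadings agreeing within 3%, you can comfortably resolve a factor of two, so keep your procedure as it is. If a much stiffer formulation ever brings the force near the limit, just slow the last part of the approach.

You can tell the next visitor that it's the force needed to squeeze the gel into the gap.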